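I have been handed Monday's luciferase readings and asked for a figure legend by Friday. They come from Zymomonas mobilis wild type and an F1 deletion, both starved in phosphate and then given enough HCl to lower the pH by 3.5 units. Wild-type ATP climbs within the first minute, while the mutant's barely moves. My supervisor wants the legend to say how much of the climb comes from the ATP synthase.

Before subtracting anything, I need to know whether this starved mutant can make ATP at all. Losing F1 can also impair substrate-level phosphorylation, which would flatten the trace whatever the source of the wild-type rise.

I will repeat the experiment with an FO deletion added, dividing every starved batch among acid, mock and 5 mM glucose. Glucose yields ATP without the synthase, so I will read those tubes first. Any mutant that falls well below wild type there is unusable as background, however good its viable count.

For a mutant that passes, I will calculate R, the change in ATP per biomass after acid minus the change after mock. R(wild type) − R(mutant) is then my provisional estimate of ATP requiring intact synthase. An FO deletion can handle glucose normally and still respond to acid. I would report that remainder as unexplained, whereas Monday's comparison would credit it to the synthase.

If Friday comes first, the legend will read, "The rise is consistent with synthase activity, but general metabolic impairment of the mutant has not been excluded."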